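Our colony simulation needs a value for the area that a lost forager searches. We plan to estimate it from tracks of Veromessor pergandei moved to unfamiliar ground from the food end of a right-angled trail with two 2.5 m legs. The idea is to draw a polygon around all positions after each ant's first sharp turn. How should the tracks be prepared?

1. Retain tracks well beyond the second turn. These ants first turn roughly onto the inner leg's bearing, and including that directed stretch would distort the area.
2. Split at turns above 60° sustained for at least 20 cm, so each segment has its own starting point and heading.
3. Rayleigh-test each segment across ants and compare directed ones with the legs' inbound bearings. Ignore run length, because the turn comes early.
4. Remove route-matching segments, which are reorientation. Draw the polygon only around probable search, where headings scatter or return towards release.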